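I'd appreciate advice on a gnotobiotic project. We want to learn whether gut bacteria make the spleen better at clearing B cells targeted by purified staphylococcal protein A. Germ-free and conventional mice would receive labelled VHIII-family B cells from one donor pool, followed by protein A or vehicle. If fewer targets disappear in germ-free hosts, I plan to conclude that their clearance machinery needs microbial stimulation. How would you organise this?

That conclusion could mistake a shortage of suitable antibody for defective clearance. Protein A needs host IgG, and subclass matters greatly. In mice lacking complement C1q, its poor activity roughly doubles to normal with human IgG. Whether this carries over to germ-free animals has yet to be established, so begin with their serum.

Use immunoassays to compare total, subclass and protein A-binding IgG between colonies. If all agree, pursue clearance directly.

If they differ, divide each colony into supplemented and unsupplemented arms, each containing challenge and vehicle groups. The first supplement to try is 1 mg of sterile human polyclonal IgG, given intraperitoneally 24 hours before the cells. Monoclonal VHIII-family IgG2a is an unsafe replacement, because rapid death can follow challenge. Deliver 1 mg of endotoxin-free protein A by the same route four hours after the cells, and harvest spleens 72 hours afterwards. Score each arm as 1 − (treated recovery / mean vehicle recovery).

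Should the colonies converge, report that gut bacteria are not needed for depletion when this IgG is available. Should they stay apart, test the microbial contribution by recolonising.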